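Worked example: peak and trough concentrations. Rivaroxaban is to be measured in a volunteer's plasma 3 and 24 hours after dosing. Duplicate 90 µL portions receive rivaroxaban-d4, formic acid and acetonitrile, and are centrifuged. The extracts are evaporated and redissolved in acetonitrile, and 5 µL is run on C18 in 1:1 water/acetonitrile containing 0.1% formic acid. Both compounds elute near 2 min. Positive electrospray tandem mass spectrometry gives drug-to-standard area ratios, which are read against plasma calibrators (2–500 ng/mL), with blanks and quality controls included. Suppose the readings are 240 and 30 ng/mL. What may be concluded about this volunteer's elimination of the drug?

The concentration falls eightfold, which is three halvings, in 21 hours. Assuming first-order decline, the apparent half-life is 7 hours and the elimination rate constant is ln(8)/21, or about 0.10 per hour.

Could plasma components eluting near 2 minutes have distorted the readings by suppressing or enhancing ionisation? To change the half-life, they would have to alter the drug-to-standard ratio, and by different factors in the two samples. Rivaroxaban-d4 elutes with the drug and ionises almost identically, so if suppression removes 30% of one signal, it removes about 30% of the other and the ratio is preserved. The calibrators are also in plasma, both samples come from one person, and even the trough is fifteen times the lowest calibrator. Matrix effects therefore give no reason to doubt the fall.

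The straightforward reading holds. The volunteer's plasma concentration dropped by 87.5% between samples, giving a two-point half-life estimate of about 7 hours, consistent with normal elimination and the usual 5–9 hours in younger adults.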